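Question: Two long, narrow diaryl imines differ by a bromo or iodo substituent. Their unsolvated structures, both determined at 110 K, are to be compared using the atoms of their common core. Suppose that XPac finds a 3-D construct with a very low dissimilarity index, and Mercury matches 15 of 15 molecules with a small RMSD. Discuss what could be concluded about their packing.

Model answer: The different carbon-halogen bond lengths do not enter the fit directly, because only core atoms are compared. More important is that both figures describe a selection of molecules. Closeness of fit says nothing about how much was fitted, and two incomplete examinations can agree while leaving a difference unseen. Here the index covers XPac's construct and the RMSD covers one small cluster. Reading them as proof of identical packing could therefore overstate the similarity.

XPac can return a 3-D construct when only alternate molecules correspond, since that subset is itself periodic in three dimensions. The absence of solvent does not prevent this. For long molecules, Mercury's default cluster may be confined to one double layer, so all 15 match even when successive double layers are placed differently. The results establish a shared construct and a shared local arrangement.

To go further, one should examine the construct for omitted molecules and repeat the overlay with 20 to 30, allowing molecular differences, at 20% and 20°. The cluster must be seen to extend outside a double layer, and any doubled cell axis should be investigated. The imines may be called isostructural only if the construct embraces all molecules and the larger overlay is also complete.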